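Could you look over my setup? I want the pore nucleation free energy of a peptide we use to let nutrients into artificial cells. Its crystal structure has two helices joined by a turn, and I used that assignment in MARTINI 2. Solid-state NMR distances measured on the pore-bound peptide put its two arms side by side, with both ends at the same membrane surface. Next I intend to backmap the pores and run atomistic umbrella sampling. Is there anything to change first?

Keep your assignment and go ahead. A copied turn is misleading when the real peptide spans the membrane as one helix, because trapped U shapes can then inflate the free energy. Your NMR shows a sharply bent peptide within the pore itself, so the hinge belongs there. Forcing a continuous helix would contradict that measurement.

Equilibrate, backmap and sample as planned, with three independent preparations and a bare bilayer. Labs have had uneven results with this kind of preparation, so verify that yours reproduces the NMR distances before and after backmapping.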